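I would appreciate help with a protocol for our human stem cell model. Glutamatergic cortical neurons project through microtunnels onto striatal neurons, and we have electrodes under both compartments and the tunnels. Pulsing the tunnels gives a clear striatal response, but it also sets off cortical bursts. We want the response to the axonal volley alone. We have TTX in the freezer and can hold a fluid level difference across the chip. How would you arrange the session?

Quiet the cortical compartment with CPP plus CNQX and leave the TTX in the freezer. TTX may creep into axon-packed tunnels even against a calculated flow, and you could lose most of the response you came to measure. Glutamate antagonists prevent backward spikes from recruiting a cortical burst while leaving the axons able to fire.

1. Record baseline responses to 200 biphasic pulses, ±800 mV and 260 µs per phase, spaced 3 seconds apart.
2. Give the cortical side 50 µM of each antagonist, and give control chips a sham exchange.
3. Hold the striatal surface about 2 mm higher to protect its synapses, and wait 20 minutes.
4. Stimulate again and count spikes at 10–300 ms on both sides.

Success means that cortical bursts disappear and striatal responses remain. Normal spontaneous striatal firing alone does not show that the projection works. Fading responses should prompt a check for antagonist leakage. This recipe comes from mouse hippocampal cultures, so pilot it on your cells and inspect the cortical electrodes for leftover firing.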